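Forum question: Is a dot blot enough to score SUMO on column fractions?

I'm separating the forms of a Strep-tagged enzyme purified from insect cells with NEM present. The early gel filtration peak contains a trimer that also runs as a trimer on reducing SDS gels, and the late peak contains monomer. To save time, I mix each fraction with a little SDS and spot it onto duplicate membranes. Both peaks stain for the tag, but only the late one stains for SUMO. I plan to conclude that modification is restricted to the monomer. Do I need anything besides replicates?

Best answer: You need to test the trimer after converting it to monomers. If it holds together in an SDS gel, it probably does so in your spots, where it could shield SUMO and still display the tag. Replicates would repeat that bias.

Divide the early peak into equal aliquots and reserve one as a reference. Give the others an extended incubation in reducing 2× SDS loading buffer. Sampling at 5, 15, 30 and 60 minutes at 95°C is a reasonable but untested start. Lower the temperature and extend the time if the enzyme degrades or clumps.

Read these on a Western, because dots cannot show dissociation and concentrated SDS interferes with membrane binding. Use the least treatment that shifts almost all tag signal from trimer into monomer. Now probe treated and reference aliquots for SUMO, including a positive control. An emerging band about 15–20 kDa above the monomer that also carries the tag argues against your conclusion. Confirm it with SUMO protease.

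Nobody knows how common such shielding is, but this comparison checks it for your enzyme.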